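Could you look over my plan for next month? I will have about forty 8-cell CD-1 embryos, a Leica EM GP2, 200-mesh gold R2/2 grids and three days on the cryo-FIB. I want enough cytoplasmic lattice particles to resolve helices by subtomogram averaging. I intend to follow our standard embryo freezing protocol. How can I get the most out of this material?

Take the embryos apart and freeze the cells in 2.33% each of DMSO and ethylene glycol. The standard route, with whole embryos at 7.5% each, means manual milling, fewer lamellae and more particles to reach a given resolution.

After zona removal, allow up to 2 minutes at 37°C in 0.5% trypsin with 1 mM EDTA. Quench in 4% BSA with 0.5 mM EDTA and dissociate through a 50 µm pipette. Give the cells 3 minutes in KSOM with 1.75% of each agent and 3 minutes at 2.33%. The first bath alone leaves vitrification incomplete. Deposit them well apart, blot for 6 seconds, and plunge within roughly 10 minutes of beginning dissociation.

Why will your tomograms have better contrast? Using a third as much cryoprotectant is a likely reason, but the cause is unsettled, and much of the advantage may lie in milling and imaging hardware. That doesn't alter my advice, because the cells vitrify reliably and provide more lamellae either way. Book your three days for automated milling of blastomeres.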